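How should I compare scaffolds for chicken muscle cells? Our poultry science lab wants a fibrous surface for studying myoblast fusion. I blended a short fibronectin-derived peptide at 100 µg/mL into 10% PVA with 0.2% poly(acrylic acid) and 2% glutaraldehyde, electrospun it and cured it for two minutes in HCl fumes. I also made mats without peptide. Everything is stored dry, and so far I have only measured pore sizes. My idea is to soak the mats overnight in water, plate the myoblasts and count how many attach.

Replace that overnight water bath with 12 hours in 1 M NaOH at room temperature, and put the mats in dry. This matters more than anything else in your protocol. Cured PVA survives water, but blended peptide steadily escapes from it, so you would end up comparing two practically plain scaffolds. When base comes first, the peptide remains and your pore sizes are preserved. Raising the peptide dose is no substitute.

Cure each batch promptly and keep it under vacuum until the soak. Use eye protection and gloves with the caustic bath. Process the plain mats the same way so that an effect of alkali is not credited to the peptide.

Afterward, rinse with culture medium until it no longer shifts from its original pH. Secure the mats in an eight-well plate, irradiate with UV for 12 hours, and cover with medium for 6 hours at 37 °C. Check a mat extract for toxicity to myoblasts. If residual aldehyde needs quenching, do that after the base treatment.

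Plate 40,000 cells in 500 µL per well. Allow a few hours, agitate at 50 rpm for 10 minutes, and calculate attached / (attached + floating). An undisturbed count mostly reflects weak sticking, which plain PVA also supports. For specificity, confirm that 100 µg/mL dissolved peptide lowers attachment while a scrambled control does not. Look for a spread layer over the next day or two, and titrate the loading before settling on it.

You can verify retention with a fluorescently tagged batch. Measure the mat and liquid after a day in either water or NaOH, then check that treated mats shed little during a second day in water. Match the standards for pH and test the dye alone in base.

Retention over weeks is unproven, so extend that check to cover your fusion experiment. If you switch to whole fibronectin or polyester fibers, consider coating or coupling after washing, because strong base can damage both.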